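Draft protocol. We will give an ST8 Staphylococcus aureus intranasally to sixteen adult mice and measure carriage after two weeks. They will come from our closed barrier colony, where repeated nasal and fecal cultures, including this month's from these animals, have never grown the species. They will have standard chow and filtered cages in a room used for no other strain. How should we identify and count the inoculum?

Comments. Colony appearance and sequence type describe whole groups, and such labels overcount whenever an unexamined member of the group is present. In purchased mice that member can be a resident ST8, which gives convincing cultures even where inoculation has failed.

The mistake depends on unrecognised carriage. These mice and their colony have been verified free of S. aureus, and no other strain is in use, so the ordinary method is appropriate.

1. Plate serial dilutions of nasal homogenate on mannitol salt agar.
2. Confirm the species of representative colonies, since other staphylococci can also ferment mannitol.
3. Accept a matching sequence type as the inoculum, and report the proportion of mice colonized and the counts per nose.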